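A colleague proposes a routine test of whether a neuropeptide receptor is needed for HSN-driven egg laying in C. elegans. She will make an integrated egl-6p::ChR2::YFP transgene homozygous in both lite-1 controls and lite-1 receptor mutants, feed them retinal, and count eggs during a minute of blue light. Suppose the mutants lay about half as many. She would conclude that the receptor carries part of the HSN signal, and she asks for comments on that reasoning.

The conclusion assumes that both groups have equally well-built HSNs. With wzIs30, an integrant of this construct, some homozygotes have abnormal HSNs and a few are visibly egg-laying defective, while heterozygotes have normal-looking neurons. The support is informal observation at the microscope, and other insertions are untested. Matching the transgene across groups removes this effect only if it is the same in each. Whether her mutant is more vulnerable is an open question, but if so, poor development could produce the shortfall she attributes to signaling.

She should keep a homozygous transgenic strain and a nontransgenic strain for each genotype, all homozygous for lite-1, with both mutant strains homozygous for the receptor allele. She should mate transgenic males to the matching nontransgenic hermaphrodites at 20°C and pick fluorescent late L4 daughters onto plates with or without retinal, for testing 24 hours later. One copy of wzIs30 is enough for reliable laying in controls. Selfing brings homozygotes back, so I recommend fresh crosses for each replicate, with the receptor claim based on those heterozygous daughters.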